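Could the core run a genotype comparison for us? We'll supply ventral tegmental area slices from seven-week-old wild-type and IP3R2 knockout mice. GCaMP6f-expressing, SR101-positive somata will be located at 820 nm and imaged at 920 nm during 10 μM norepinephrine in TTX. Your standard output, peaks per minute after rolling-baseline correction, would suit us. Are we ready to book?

Bias toward active cells isn't a problem, because fluorescence at 820 nm is calcium-independent.

Your analysis does assume that anything surviving the deletion will keep its usual shape. When a backup mechanism takes over, the time course can change, and a filter designed to remove drift also removes slow biology.

Most knockout somata in this region can respond with a plateau, probably mediated by other IP3 receptors, at around a third of the height of wild-type oscillations. Our standard output could erase it and report false silence.

Please book wild types first. Some labs see almost every soma respond and others see no clear response, a discrepancy that remains unexplained. Include hippocampal slices as a fallback positive control. Once your wild types respond, we'll check the knockouts for plateaus using a fixed pre-drug F0. In place of peak frequency, request maximum ΔF/F0 and area under the curve for the minute after onset, together with the traces.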